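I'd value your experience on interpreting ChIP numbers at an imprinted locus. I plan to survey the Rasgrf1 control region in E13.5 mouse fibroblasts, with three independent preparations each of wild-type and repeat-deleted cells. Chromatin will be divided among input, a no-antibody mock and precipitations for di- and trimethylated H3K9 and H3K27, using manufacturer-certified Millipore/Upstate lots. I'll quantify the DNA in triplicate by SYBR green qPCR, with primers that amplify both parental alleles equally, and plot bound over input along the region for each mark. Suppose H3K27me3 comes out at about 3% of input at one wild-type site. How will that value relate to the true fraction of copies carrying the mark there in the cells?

For a copy to count as bound, it has to carry the mark, keep the epitope accessible through chromatin preparation, be caught by antibody and beads, and survive the washes and elution. The input skips most of those losses. Bound over input is therefore roughly the marked fraction multiplied by a capture efficiency, plus background, and that efficiency is usually well below one.

Could the antibody be collecting the wrong mark? K9 and K27 both sit in an ARKS sequence, and di- and trimethyl lysine are similar. But for 3% to overstate the marked fraction, off-target capture would have to outweigh all the true H3K27me3 copies lost along the way. With certified lots, so gross a failure is unlikely, and modest cross-reaction wouldn't alter the interpretation.

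So, provided your mock is well below it, 3% will underestimate the true fraction, probably severalfold or more, by a factor this experiment doesn't measure. For illustration, you would get the same value from 30% of copies captured at 10% efficiency, or from every copy of one parental allele captured at 6%. Your primers average the two alleles, so the number is entirely compatible with one being heavily marked.

I would report it as enrichment, and compare H3K27me3 along the region and between genotypes across your three preparations. Each antibody has its own efficiency, so 3% for one mark and 1% for another doesn't rank their abundance.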